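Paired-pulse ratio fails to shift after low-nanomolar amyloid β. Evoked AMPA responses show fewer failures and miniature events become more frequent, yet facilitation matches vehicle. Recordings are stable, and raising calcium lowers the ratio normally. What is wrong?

Your recordings are probably fine, but low-dose amyloid can raise release probability without lowering the ratio. More release sites, a larger releasable pool or postsynaptic unsilencing could also produce your pattern.

The quickest discriminator is to compare failures at −70 and +40 mV with minimal stimulation, before and after peptide. Fewer AMPA failures with unchanged NMDA responses favor unsilencing, whereas improvement in both favors increased release. In that case, confirm with FM1-43 or pHluorin imaging, which bypasses postsynaptic receptors, and estimate the pool from cumulative EPSCs during a train of about 40 pulses at 20 Hz.

To check sensitivity, raise calcium just enough to match the peptide's effect on failures. Even if the ratio then falls, amyloid might mask that fall by desensitizing AMPA receptors at rest, leaving fewer for the first pulse to desensitize. The evidence is mixed, so check by comparing peptide and vehicle in 100 µM cyclothiazide, which blocks desensitization. Include time-matched controls without it, since it can shift the ratio itself. A peptide-induced fall only in cyclothiazide would support masking.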